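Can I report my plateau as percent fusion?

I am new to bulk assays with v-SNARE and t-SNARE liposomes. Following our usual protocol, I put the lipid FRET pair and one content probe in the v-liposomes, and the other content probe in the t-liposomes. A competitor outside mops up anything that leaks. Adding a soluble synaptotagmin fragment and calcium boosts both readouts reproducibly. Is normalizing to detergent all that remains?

No, you also need the mirror-image experiment. Both readouts can change substantially depending on which liposomes carry which labels, especially with neuronal SNAREs and synaptotagmin C2AB. Your competitor handles leakage but cannot detect this.

Move the lipid pair to the t-liposomes and exchange the content probes. After matching sizes, protein incorporation, lipid concentrations and probe spectra, run both versions in parallel on independent preparations.

Show both results. If they disagree by more than your preparations vary, don't call either one percent fusion, and don't average them. If they agree, calibrate both readouts before quoting an extent.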